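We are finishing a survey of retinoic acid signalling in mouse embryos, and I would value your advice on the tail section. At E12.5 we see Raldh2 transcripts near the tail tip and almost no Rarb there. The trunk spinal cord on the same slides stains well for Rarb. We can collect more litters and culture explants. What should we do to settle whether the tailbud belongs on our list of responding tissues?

The usual approach is to treat the trunk as a positive control and score the tip as negative, but that leaves Rarb's sensitivity in the tip untested. Late chick tailbuds have active signalling with little RARβ, a DR5 target, and it takes Crabp2, with DR1/DR2 response elements, to show it.

Your negative may nevertheless be real, since the mouse tailbud expresses Raldh2 but appears not to produce retinoic acid. I would check as follows.

1. Stain littermates for Crabp2, Rarb, Raldh2 and Cyp26a1, and section the tips.
2. Culture matched tailbuds for 24 hours with vehicle, RAR and RXR antagonists (5 µM), disulfiram (1-10 µM) or all-trans retinoic acid (100 nM). These are chick conditions, so watch tissue health.
3. Develop each probe's treatment groups together, and keep targets whose tailbud staining falls with both inhibitors.

Give the inhibitors most weight, because induction only shows that the tissue can respond. If nothing falls, report that these targets detected no endogenous activity, even if Crabp2 is expressed.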